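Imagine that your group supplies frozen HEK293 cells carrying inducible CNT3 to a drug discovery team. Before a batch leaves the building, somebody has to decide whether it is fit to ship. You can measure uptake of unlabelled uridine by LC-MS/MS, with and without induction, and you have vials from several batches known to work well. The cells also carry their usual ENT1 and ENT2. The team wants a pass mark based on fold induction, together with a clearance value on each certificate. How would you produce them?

Your pass mark depends on an earlier decision, which is the inhibitor you put in the buffer. Most of us would shut both ENTs with dipyridamole, expecting less leakage and less background. But watch the denominator. With uridine, the induced signal may double while the control rises nearly fourfold. You get a larger difference and only half the ratio, leaving less room between a working batch and a dead one.

Why would controls rise? The spectrometer sees the cell's own uridine too, and closing the exits may hold it inside. That mechanism is untested, and the pattern is known from one cell system, so we let our own measurements decide.

First, grow a good batch, induced and uninduced, on polyornithine-coated 60 mm dishes. Equilibrate for at least 20 minutes at 37 °C in 4 mL of sodium-containing HEPES uptake buffer at pH 7.4.

Second, switch to 2 mL of warm buffer with 10 µM uridine for 10 minutes. Run three conditions: no inhibitor, 50 nM NBMPR to block ENT1, and 5 µM dipyridamole. Give each its own uridine-free blanks.

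Third, wash four times with 4 mL of ice-cold buffer, lyse in 1 mL of methanol and quantify. Use protein from parallel dishes to express rates in pmol/min/mg.

Fourth, divide induced by uninduced and pick the widest ratio. Expect NBMPR to lead, with no inhibitor close behind. Inspect blanks for retained uridine, but leave them unsubtracted. They can make up half the control, and removing them makes the ratio erratic.

Only now do you fix the buffer and set a pass mark from your good batches. For the certificate, confirm that uptake is linear, then calculate clearance as (induced rate − uninduced rate)/substrate concentration.

If the team switches to gemcitabine, choose again. Its blanks are negligible, and dipyridamole can give it the best ratio.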